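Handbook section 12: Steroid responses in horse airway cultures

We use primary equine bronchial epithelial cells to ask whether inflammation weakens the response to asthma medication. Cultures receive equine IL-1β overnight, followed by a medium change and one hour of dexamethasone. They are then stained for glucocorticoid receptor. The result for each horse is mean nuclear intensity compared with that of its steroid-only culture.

1. Add IL-1β again with the dexamethasone. Inhibition that takes all night to develop can disappear within an hour of cytokine removal, making a susceptible culture look unaffected.

2. Give each horse four steroid conditions: no cytokine, overnight only, challenge only, and continuous. This separates prior exposure from ongoing signaling. Change all media identically, and include vehicle and cytokine-only wells for baselines.

3. Express nuclear intensity as a percentage of steroid alone, then calculate (continuous − overnight only) − (challenge only − steroid only). A negative average across horses indicates more than additive inhibition.

4. Borrow expectations only from matching schedules. In a lung epithelial line, expect around 70% with continuous exposure and around 100% after washout. Horse cells may differ, so check persistence by varying the washout interval.

5. Measure cytoplasmic and total receptor too, because receptor loss can also dim nuclei.

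6. Confirm decreases by fractionation, cytokine titration and receptor blockade to exclude artifacts. Interpret a null washout result only beside a continuous arm that shows inhibition.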